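A yeast biologist who sees a nearly empty heme sensor naturally assumes that the cells are short of heme. But the customary baseline comes from laboratory yeast with a broken regulator, Hap1, and that defect raises free heme. Healthy strains look deficient beside it.

Someone delivering particles to a human receptor similarly takes ordinary hamster cells as the blank. Yet these can show a little targeted uptake, probably because the antibody recognises the hamster's own receptor. In both fields, a familiar stock adds something to the measurement that nobody has allowed for. Now try a mouse problem.

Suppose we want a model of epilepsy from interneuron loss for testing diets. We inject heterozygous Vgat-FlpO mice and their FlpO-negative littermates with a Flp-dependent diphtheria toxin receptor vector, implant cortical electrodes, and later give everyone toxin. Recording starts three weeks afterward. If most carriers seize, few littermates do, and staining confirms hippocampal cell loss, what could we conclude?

Notice that we have treated an engineered line as normal, so whatever it does unprompted will be counted as our doing. The carriers correspond to the laboratory yeast, and their unmeasured seizures to the hamster cells' uptake. Here, though, the extra signal falls in the treated group and inflates the effect.

These heterozygotes can seize after injection and implantation alone, about as often as mice weeks past ablation. The evidence is from one colony, and the insertion is only a suspected cause. Still, we could conclude only that our mice have seizures, whatever the staining shows.

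To say more, randomize receptor-expressing carriers to toxin or saline, and add reporter-expressing carriers given toxin. Allow two weeks of recovery, record at least a week of baseline video-EEG, and continue through four weeks after dosing. Compare the groups' changes in frequency. If mice seize at baseline, claim at most that ablation worsens their epilepsy.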